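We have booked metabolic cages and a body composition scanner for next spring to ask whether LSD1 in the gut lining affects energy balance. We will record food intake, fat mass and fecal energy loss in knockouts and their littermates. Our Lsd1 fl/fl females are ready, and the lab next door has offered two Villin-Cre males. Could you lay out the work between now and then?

Find out which line those males are before accepting them. Your instruments measure the whole mouse, and any crypts that escape Cre keep making normal epithelium, which probably covers for the mutant tissue. Tg(Vil1-cre)20Syr can leave about a tenth to two-fifths of the lining LSD1-positive, in mice that look well. With complete deletion by Villin-Cre 1000 (JAX 021504), expect poor weight gain and diarrhea.

1. Get the allele name or stock number. Unless it is JAX 021504, order that line.
2. Mate it to your females, then mate Cre-positive fl/+ offspring to fl/fl. A quarter of the pups will be knockouts and a quarter Cre-negative fl/fl controls.
3. Before scaling up, stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for LSD1. The stroma should stain. A deletion PCR band shows only that some cells recombined.
4. Divide positive crypts by crypts scored for each segment of each mouse. No safe threshold is known, so breed the cohort only if this is near zero. Change drivers if patches recur.
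5. Begin weighing by two weeks of age, since the lag appears around the move to solid food.
6. Repeat the count after the cage runs. Stain for lysozyme too, because complete knockouts lack Paneth cells and positive crypts suggest escape.
7. Cross-check in adults with Villin-CreERT2, validated separately. Gavage knockouts and controls with 2 mg of tamoxifen daily for five days, then allow at least four weeks for existing Paneth cells to disappear. Expect less diarrhea, as adult deletion does not reproduce lifelong loss.

Compensation is inferred from one gene without a direct driver comparison, and strain differences could contribute. Reports from other labs are mixed, so let your own crypt counts decide whether the cohort goes ahead.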